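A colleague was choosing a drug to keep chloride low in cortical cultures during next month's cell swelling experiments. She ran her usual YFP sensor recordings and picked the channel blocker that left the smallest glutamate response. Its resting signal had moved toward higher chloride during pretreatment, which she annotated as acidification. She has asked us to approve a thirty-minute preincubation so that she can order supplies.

Before approving, repeat the pretreatment in about 8 mM external chloride, substituting gluconate, and measure the drug's voltage effect in normal saline under current clamp. Blockers can depolarize neurons and pull chloride through unblocked pathways, so her preincubation might load the very cells she wants to protect. If the rise vanishes in low chloride and the drug depolarizes, treat loading as likely and reconsider her choice. Causation would remain unproven without a voltage-clamp test. If the rise persists, check pH with an indicator and look for optical interference.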